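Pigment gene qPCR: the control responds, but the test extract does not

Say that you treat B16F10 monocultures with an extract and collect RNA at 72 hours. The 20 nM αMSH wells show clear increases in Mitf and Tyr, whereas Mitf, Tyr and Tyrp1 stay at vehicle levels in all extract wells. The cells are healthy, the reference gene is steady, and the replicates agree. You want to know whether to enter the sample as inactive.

These transcripts can stay at baseline with a melanogenic extract alone and rise once low αMSH or keratinocytes are also present. A successful positive control does not exclude this.

Repeat the treatment near the non-toxic limit, adding 0.2 nM αMSH along with the extract. Keep your original controls and include 0.2 nM αMSH alone, lowering that concentration if it produces a response. At 72 hours, compare the combination with the low-αMSH wells. If expression rises, enter "active with priming". If it stays flat, test in HaCaT co-culture with mouse-specific primers before entering "inactive".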